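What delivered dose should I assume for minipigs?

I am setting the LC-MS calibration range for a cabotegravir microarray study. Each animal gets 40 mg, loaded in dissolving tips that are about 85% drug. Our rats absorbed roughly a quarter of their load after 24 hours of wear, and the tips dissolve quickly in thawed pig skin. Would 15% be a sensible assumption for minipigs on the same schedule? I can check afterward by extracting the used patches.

That assumption could be more than twenty times too high. A depot requires tips to enter, take up water and part from the backing. With so much poorly soluble drug, this can take days in living minipigs, plausibly because their skin is thick and does not sweat under a dressing. An extra day can turn negligible delivery into a substantial dose.

Run the finished patch and dressing for 24, 48 and 96 hours. Check the needles microscopically and extract patches, dressings and skin wipes. Draw plasma just before removal, frequently afterward, daily for a week, then weekly. Keep the shortest tolerated wear where tips have gone, residue has plateaued and exposure outlasts the patch. Image insertion if you can, since shallow penetration also leaves tips behind on the backing.

Subtracting residue from load gives only a ceiling. Calculate the absorbed fraction as (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Supporting data are sparse, so calibrate for delivery from under 1% to around 60% until your pilot is done.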